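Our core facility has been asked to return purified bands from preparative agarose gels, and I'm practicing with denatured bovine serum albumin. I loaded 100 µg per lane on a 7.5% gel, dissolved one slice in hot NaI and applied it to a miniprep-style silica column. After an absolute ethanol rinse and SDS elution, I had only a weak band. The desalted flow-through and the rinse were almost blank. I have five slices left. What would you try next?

Your albumin is probably still on the membrane. Blank flow-through and rinse lanes suggest that capture worked, so stronger binding conditions are unlikely to help. The suspected cause is oxidative crosslinking during the melt, and a thiol has to be present by then. Adding DTT only when you elute leaves recovery poor.

Take two slices, and mix each with ten volumes of 7.5 M NaI and four of 3.75 M NaCl. This gives 5 M iodide, 1 M NaCl and an acceptable 0.5% agarose. Add fresh DTT at 10 mg/mL to one tube before either goes into the heating block. Set both just below pH 5, although this mainly benefits proteins much smaller than albumin. Stop heating once the gel disappears, load in portions, keep your absolute ethanol rinse, and elute in 20 mM Tris, pH 8, containing 0.1% SDS.

Quantify matching proportions of every fraction against serial dilutions of the input. Expect a stronger eluate with DTT and little change in the flow-through. How much stronger is not well established, and this pair will show you.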